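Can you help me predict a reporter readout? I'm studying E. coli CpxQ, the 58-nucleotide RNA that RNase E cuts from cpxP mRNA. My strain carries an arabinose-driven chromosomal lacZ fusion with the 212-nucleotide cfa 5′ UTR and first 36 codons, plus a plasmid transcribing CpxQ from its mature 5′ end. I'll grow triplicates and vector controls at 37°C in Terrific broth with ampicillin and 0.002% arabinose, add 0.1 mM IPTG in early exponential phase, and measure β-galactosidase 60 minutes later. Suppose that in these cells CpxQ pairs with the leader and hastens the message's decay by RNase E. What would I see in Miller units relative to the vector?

If CpxQ speeds decay of the fusion message, each transcript should yield less LacZ. Suppose, though, that I got a misleading number while the vector controls looked fine. What could they have missed?

I would first suspect the RNA's 5′ end. Transcribed CpxQ starts with a triphosphate, whereas the cleaved form has a monophosphate that can stimulate RNase E. To erase repression, that stimulation would have to be nearly essential. But pairing and Hfq binding do not generally need a monophosphate, RNase E can enter messages internally, and faster decay in these very cells is already the premise. The end chemistry could affect how closely the strength matches native CpxQ, but it would not change the direction.

Next I would look at the enzyme made before IPTG. Arabinose is present throughout, and β-galactosidase is stable, so that earlier pool falls per cell only as the culture grows. Could it hide the effect? It would if the cells barely grew, but in early exponential phase in Terrific broth I expect roughly two doublings in 60 minutes. Assuming expression was near steady state, old enzyme would then amount to about a quarter of the vector's final activity. A twofold cut in synthesis would read as roughly 63% of vector, and a fivefold cut as roughly 40%, with any induction lag raising those figures a little. That compresses the difference but leaves it easy to see.

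I therefore expect lower Miller units with CpxQ than with the vector, plausibly around half, although that is a rough estimate because the increase in decay rate is unspecified. The 60-minute reading should show clear, partial repression while somewhat understating the drop in new LacZ synthesis.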